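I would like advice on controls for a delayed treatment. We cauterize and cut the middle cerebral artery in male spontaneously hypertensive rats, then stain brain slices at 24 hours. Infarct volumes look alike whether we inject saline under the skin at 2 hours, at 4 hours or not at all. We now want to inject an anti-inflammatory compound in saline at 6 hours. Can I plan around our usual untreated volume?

Most people would start from the usual permanent volume, and here that is right. The exception arises when an artery reopens late. In this strain, reflow at 6 hours can give about 1.5 times the permanent volume despite an earlier plateau, although findings vary between laboratories and need local checking. Your artery is cut, so it cannot reopen.

Randomize rats to compound or saline at 6 hours. For 80 percent power, use about 16 × (SD / difference)² + 1 per group with your existing SD, and compare the 24-hour volumes as usual.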